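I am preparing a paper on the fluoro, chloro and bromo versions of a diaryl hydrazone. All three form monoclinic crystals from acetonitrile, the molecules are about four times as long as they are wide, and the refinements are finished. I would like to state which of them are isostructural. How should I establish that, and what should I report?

You want to make a statement about all of a repeating pattern, using software that can succeed on a piece of it. Two patterns built from the same piece will then pass as identical, however differently the rest is arranged. Your long molecules could easily share a sheet or a subset, so the risk is that you merge distinct packings.

The two standard programs overlook different things, which is why you should use both. XPac may announce 3-D similarity having paired only every second molecule. Mercury's Crystal Packing Similarity tool reveals those unmatched neighbours, but its default cluster of 15 may never leave a double layer, and so never test how the layers stack.

For each of the three pairs, run XPac on corresponding core atoms with default tolerances, and look at which molecules the construct contains. Then run Mercury with molecular differences allowed and tolerances of 20% and 20°. Use at least 20 molecules, preferably 30 for your shape, and enlarge the cluster if it still sits within a double layer.

Report the atoms, tolerances and dissimilarity index, and put the number matched beside the RMSD. Reserve "isostructural" for pairs whose construct omits no molecule and whose enlarged cluster overlays in full.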